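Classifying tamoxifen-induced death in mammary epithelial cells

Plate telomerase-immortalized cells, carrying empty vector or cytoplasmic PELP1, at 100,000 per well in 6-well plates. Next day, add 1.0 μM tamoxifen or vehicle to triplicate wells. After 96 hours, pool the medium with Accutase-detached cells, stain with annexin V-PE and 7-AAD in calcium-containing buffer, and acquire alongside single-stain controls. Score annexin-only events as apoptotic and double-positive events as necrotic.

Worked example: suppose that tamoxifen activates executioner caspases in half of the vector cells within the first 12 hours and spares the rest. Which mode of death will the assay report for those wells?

The obvious reading is that the assay will report apoptosis. Executioner caspases cause phosphatidylserine to appear on the outside of the cell while the membrane is still intact, so the affected cells should bind annexin V and exclude 7-AAD.

That state is temporary, however, and the question is whether it lasts until sampling. In a culture without professional phagocytes, apoptotic cells generally lose membrane integrity within hours to roughly a day. They then admit 7-AAD and become double-positive, a stage called secondary necrosis. Here, caspases are activated by 12 hours and staining takes place at 96 hours, at least 84 hours later. That is several times longer than the annexin-only stage is likely to last. Because the remaining cells are spared, no later wave of apoptosis will refill that quadrant.

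Pooling the medium recovers the detached corpses, so those still intact enough to count will fall mainly among the double-positive events. Single-stain controls allow correct compensation and gating, but cannot reveal how a cell became permeable. The dead fraction will also probably be well below half, since survivors can keep dividing for four days while some corpses break into debris that is gated out.

To identify the mode of death, add earlier harvests, for example at 6, 12, 24 and 48 hours, and look for annexin-only cells appearing before double-positive cells. Confirm with cleaved caspase-3 or a caspase-3/7 reporter at the early times, and test whether a pan-caspase inhibitor prevents or delays the changes. At 96 hours, label double-positive events as "late apoptotic or necrotic".

Under the scoring rule as written, the assay will report mainly necrosis, with annexin-only events near the vehicle background, even though the cells died by apoptosis.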